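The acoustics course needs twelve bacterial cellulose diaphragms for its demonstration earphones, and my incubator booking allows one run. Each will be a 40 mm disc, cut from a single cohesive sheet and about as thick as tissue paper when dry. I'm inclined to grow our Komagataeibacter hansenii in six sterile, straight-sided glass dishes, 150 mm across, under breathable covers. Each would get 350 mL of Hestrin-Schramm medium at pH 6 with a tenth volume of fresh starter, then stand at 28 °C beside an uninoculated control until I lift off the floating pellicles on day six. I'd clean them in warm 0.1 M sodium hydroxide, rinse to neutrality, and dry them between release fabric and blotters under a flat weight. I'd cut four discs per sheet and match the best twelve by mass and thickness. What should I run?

My main question is whether six days gives the right dry thickness. Each dish has about 177 cm² of surface, so 350 mL stands roughly 2 cm deep, a reasonable depth for static culture. If I get 1 to 3 g of cellulose per litre, each sheet will weigh about 20 to 60 g/m² and dry to a few tens of micrometres. That yield is a guess for our strain, but it puts me around tissue paper or slightly heavier, and the course has no tight tolerance. A wet pellicle several millimetres thick need not worry me, since it is nearly all water.

Loose clumps instead of a sheet would ruin the run, but that risk belongs mainly to agitated cultures, which also favour cells that make no cellulose. My dishes will stand still with a generous fresh inoculum and access to air. Gluconic acid will lower the pH, though probably too late to prevent a cohesive pellicle. Contamination could cost me a dish, and the uninoculated control will help show whether the medium or handling was responsible.

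Warm 0.1 M sodium hydroxide should remove cells while being far too dilute to alter the cellulose structure. Sticking and curling are already addressed by the release fabric, blotters and weight, and a restrained sheet should shrink mostly through its thickness. Four 40 mm discs need a circle only about 97 mm across, so I can avoid ragged edges. Six sheets give me 24 discs, enough to lose a couple of dishes and still have some choice when matching.

I see nothing here that justifies changing the plan. I'll run all six dishes at 28 °C, lift the pellicles on day six, clean and press them dry as described, and keep the twelve discs that match best in mass and thickness.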